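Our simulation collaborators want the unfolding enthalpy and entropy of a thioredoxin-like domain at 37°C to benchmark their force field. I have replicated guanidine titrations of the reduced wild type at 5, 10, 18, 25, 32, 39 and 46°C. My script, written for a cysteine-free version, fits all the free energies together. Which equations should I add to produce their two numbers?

You need ΔH(T) = ΔHs + ΔCp(T − Ts) and ΔS(T) = ΔCp ln(T/Ts), evaluated at 310.15 K. Ts is where stability is greatest, and ΔHs is the enthalpy at that point. Both answers inherit any error in ΔCp, so change the script's habit of accepting every temperature.

Two-state analysis sometimes returns cold free energies that form a shelf above the expected curve, which reduces fitted ΔCp and shifts Ts. Wild-type E. coli RNase H has such a shelf below 15°C even with reducing agent, whereas its cysteine-free form does not. Whether your domain has one must be tested.

Withhold 5 and 10°C, and fit ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)]. Reinstate those points if the prediction matches them within the combined uncertainty of fit and replicates. If they deviate systematically, leave them out, then also drop 18°C to see whether ΔCp has stopped increasing.

Calculate enthalpy and entropy from the accepted range, bootstrapping replicates at each temperature. Tell your collaborators what was excluded and how much the cutoff moves both numbers.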